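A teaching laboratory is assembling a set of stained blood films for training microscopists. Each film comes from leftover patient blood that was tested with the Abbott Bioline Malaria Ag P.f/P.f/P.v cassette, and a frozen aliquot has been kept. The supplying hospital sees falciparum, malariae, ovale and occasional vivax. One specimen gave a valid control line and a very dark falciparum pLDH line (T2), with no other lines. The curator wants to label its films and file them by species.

Question 1. What belongs on this specimen's label today?

Answer. The label should read "malaria positive, species unresolved". Although T2 is sold as falciparum-specific, a solitary T2 seems to be the typical reading for both malariae and ovale. Falciparum generally brings up the HRP2 line as well. Filing these films under falciparum, even temporarily, risks teaching trainees the wrong morphology and losing examples of the scarcer species.

Question 2. Does such a dark line justify pencilling in falciparum?

Answer. It does not. A moderate malariae infection can give a darker T2 than a heavy falciparum infection, so intensity cannot identify the parasite. Nor does the blank HRP2 line establish a gene deletion, which is worth investigating only once PCR has confirmed falciparum.

Question 3. What must happen before the films enter the collection?

Answer. The curator should have the aliquot tested by PCR for all four species, or have an expert microscopist identify the parasite. Experience of this cross-reaction is mixed across laboratories, so she should also keep a running table of cassette patterns against PCR species to learn how her own kits behave.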